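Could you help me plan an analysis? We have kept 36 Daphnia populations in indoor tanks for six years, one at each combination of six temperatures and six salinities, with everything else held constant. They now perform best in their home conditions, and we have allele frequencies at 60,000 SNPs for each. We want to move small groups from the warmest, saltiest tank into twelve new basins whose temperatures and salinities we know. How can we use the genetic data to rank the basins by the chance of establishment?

Every temperature is paired once with every salinity, so your two variables are uncorrelated across populations. That settles how to estimate their effects for a geometric genomic offset.

When a few dozen populations are described by several correlated variables, a joint latent factor mixed model (LFMM) struggles to divide effects among them. Its noisy coefficients can scramble rankings, and fitting each variable separately can work better. Your design already separates the effects, and you have only the two drivers you imposed. Use the ordinary joint fit.

1. Standardize temperature and salinity across the 36 tanks to make X. Scale the basins with those same means and standard deviations.
2. Build Y with tanks in rows and SNP frequencies in columns. Retain everything that passes quality and frequency filters, because picking outliers offers no dependable gain.
3. Run a principal component analysis of Y and choose the number of latent factors, K, from the scree plot.
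4. Load LEA in R and run `B <- lfmm2(Y, X, K=K, effect.sizes=TRUE)@B`. You will get two columns of effects and L rows, one per SNP.
5. For each basin, subtract the source tank's scaled conditions from the basin's to obtain the vector d.
6. Calculate dᵀBᵀBd/L, which in R is `mean((B %*% d)^2)`. Rank the basins with the smallest offset first.
7. Repeat with each tank omitted in turn, and compare the order with that from squared environmental distance, `sum(d^2)`. Report basins that trade places as unresolved.

Your source lies at an environmental extreme, where these predictions tend to be better than for central sources. Even so, the offsets give an order and cannot be read as probabilities. They also ignore inbreeding depression, which could matter in small groups. Keep founder numbers equal across basins, since a large group may establish despite a poor match.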